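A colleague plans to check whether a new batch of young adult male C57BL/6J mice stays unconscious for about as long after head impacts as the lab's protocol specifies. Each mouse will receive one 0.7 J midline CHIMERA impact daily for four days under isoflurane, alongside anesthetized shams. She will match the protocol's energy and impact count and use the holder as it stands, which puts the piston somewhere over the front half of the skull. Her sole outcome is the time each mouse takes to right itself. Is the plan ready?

The plan is sound. Exact placement would matter if she needed headache-like behavior, because impacts over bregma lower periorbital thresholds six days later, whereas the same impacts about 5 mm forward leave them near sham. Her only outcome, however, is how long the mice stay unconscious. Both sites delay righting by close to a minute, so matching the energy and impact count is enough for her question. She should give the shams the same anesthesia, time righting the same way in both groups, and go ahead with the holder as it stands.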